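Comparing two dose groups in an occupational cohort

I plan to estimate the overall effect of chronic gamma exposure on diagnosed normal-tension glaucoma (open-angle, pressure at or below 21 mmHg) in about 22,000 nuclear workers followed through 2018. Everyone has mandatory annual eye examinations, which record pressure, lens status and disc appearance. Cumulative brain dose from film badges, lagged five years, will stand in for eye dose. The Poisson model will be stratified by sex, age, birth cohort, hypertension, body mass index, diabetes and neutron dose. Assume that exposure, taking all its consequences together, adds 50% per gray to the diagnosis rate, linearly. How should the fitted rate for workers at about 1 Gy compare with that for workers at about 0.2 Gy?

I picture an exposed eye over the decades: its optic nerve may be injured while its lens gradually clouds. A cataract could obscure the disc or prompt closer examination, and surgery could lower pressure enough to change glaucoma onset or classification. Should I then worry that cataracts are missing from the model? Those caused by radiation lie on the path from exposure to diagnosis, and the assumed 50% per gray already includes that path, however large. Adjusting for them would remove part of the effect being sought. Age-related cataracts are largely handled by the age strata, and mandatory examinations limit differences in surveillance.

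I also wonder whether stratifying by hypertension or diabetes removes some of the effect, since radiation might influence them. That would matter only if they carried a substantial share of the excess glaucoma, which seems unlikely at these chronic doses.

I therefore expect relative rates of 1 + 0.5 × 1 = 1.5 at 1 Gy and 1 + 0.5 × 0.2 = 1.1 at 0.2 Gy. The fitted ratio should be about 1.36, meaning a roughly 36% higher diagnosis rate in the higher-dose workers within comparable strata, with no cataract adjustment needed.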